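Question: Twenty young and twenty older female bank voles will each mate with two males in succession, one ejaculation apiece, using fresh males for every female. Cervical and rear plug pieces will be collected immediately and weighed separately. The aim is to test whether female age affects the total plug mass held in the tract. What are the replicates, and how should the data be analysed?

Model answer: Material from two contributors can fuse and break away from the join. In bank voles the cervical piece can thus include some of the second male's plug, which corrupts masses assigned to individual males. This question, however, concerns the total in each female. Whatever one piece gains the other loses, so the sum is unaffected.

Add the pieces to give one value per female, and include intact plugs at their whole mass. There are twenty independent replicates per group, since no males are shared. Compare the groups with Welch's t-test if the distributions are suitable, and report the difference with its confidence interval.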